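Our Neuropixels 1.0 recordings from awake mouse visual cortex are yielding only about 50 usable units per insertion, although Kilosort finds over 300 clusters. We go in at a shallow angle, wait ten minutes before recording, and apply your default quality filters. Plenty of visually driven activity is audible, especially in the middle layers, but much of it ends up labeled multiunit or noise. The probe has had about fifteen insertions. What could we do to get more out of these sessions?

My best bet is that drift and strict filtering are discarding real neurons. Fifty isn't disastrous for cortex alone, but ten minutes of settling is short.

1. Check the drift map first. If spikes move more than about 10 to 20 µm, insert at around 2 µm/s, overshoot by 100 µm, retract, and wait 30 to 45 minutes. Keep the craniotomy small, cover it with agar, and confirm that motion correction is on.

2. Count how many clusters each filter removes. Reasonable starting points are an ISI violation ratio below 0.5, amplitude cutoff below 0.1 and presence ratio above 0.9. Inspect thirty rejects in Phy, merging split units and judging by waveform and refractory period, since audible activity can be unsortable hash. On a shallow track through layer 4, some small, multipeaked rejects may be thalamic axons. This doesn't hold in every preparation, so check their averaged raw waveforms for a brief spike followed by a slow peak across many channels, and keep those separately as putative axons.

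3. Measure noise in saline. Much above 10 µV RMS in the spike band suggests grounding or probe trouble. Fifteen insertions is usually fine, provided you soak in 1% Tergazyme and rinse with deionized water after each.

4. Suspect tissue damage if spikes are small and upper layers are quiet. Shallow entries dimple more easily, so nick the dura, avoid vessels and consider sharpening the tip.

Re-sort an existing session before changing the surgery, using phase shift correction, bad channel removal and median referencing. If yield stays low, try a steeper insertion, then a fresh probe.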